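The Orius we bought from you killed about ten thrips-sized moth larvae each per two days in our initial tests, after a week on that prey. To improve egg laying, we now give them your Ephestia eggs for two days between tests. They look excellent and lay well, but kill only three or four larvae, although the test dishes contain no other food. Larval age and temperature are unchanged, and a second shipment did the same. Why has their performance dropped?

Most likely they're still well fed from the Ephestia eggs, a richer and easier meal, and can largely wait out two days of poorer prey, even with nothing else in the dish. Your initial rate probably came from bugs left hungry by a week on larvae. Good laying and a matching second shipment argue against poor stock.

1. If it's reduced hunger, time with only water or a bean pod before testing should raise the killing. One day may well be too short, so try two or three, watching for deaths.

2. If they've also become used to eggs, they'll need several days back on larvae first.

To separate these, compare both treatments with your current routine, using 10 to 15 females of similar age each, plus predator-free dishes. Count kills daily, since a rise on day two suggests the effect is wearing off.

If neither works, or you need results comparable with your initial tests, return to the original week on larvae for test insects and keep the eggs for a separate breeding group.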